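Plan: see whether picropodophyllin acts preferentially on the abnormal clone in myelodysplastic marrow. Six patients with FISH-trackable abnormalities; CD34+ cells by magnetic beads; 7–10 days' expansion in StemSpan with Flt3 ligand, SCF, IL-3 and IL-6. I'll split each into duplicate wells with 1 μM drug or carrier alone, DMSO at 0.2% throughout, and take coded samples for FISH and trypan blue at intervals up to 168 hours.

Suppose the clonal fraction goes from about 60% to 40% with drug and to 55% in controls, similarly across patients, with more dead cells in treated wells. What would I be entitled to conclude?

My first thought is that prolonged culture or DMSO could disadvantage the abnormal cells, since myelodysplastic progenitors often grow poorly outside the marrow. But both arms share the same expansion, cytokines, time and solvent, so the control measures that effect: about five percentage points. To explain the drug result, it would have to be four times larger in wells that differ only by the drug. I can dismiss that and take 40% versus 55% as the comparison.

Next I wonder whether the drug could change the scoring. Picropodophyllin can disturb microtubules and arrest mitosis, and a cell that doubles its genome could show two signals at a deleted locus and pass as normal. More than a quarter of the clonal cells would have to be misread to create this gap. That seems unlikely with ordinary scoring of intact nuclei and a control probe, which would reveal the doubling, and it would not hide a trisomy.

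Then I ask what a falling fraction means. The clonal-to-normal ratio is about 1.2 in controls and 0.67 with drug, so the clone's relative representation has roughly halved. Equal killing of both populations would leave that ratio unchanged. Faster growth of normal cells could lower it, but the extra death makes that a poor explanation. Trypan blue cannot tell me which cells died, though, and normal cells may be suffering too.

I would conclude that 1 μM picropodophyllin preferentially depletes the FISH-marked clone relative to FISH-negative cells in these cultures, with accompanying cytotoxicity. Multiplying viable counts by the FISH fractions would estimate how much each population loses. The result supports partial selectivity in vitro, without establishing that IGF-1 receptor inhibition is responsible, that normal progenitors are spared or that patients would benefit.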